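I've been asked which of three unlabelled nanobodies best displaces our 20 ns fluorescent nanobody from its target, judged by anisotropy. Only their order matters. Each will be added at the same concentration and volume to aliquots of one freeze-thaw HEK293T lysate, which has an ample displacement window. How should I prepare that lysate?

I'll be ranking on a score with more than one source, which can promote the wrong candidates. Synapse searches suffer this way when unconnected neurons score well because one's firing predicts the other's silence.

Here, soluble DNA and RNA will survive spinning and may lift the free probe's reading, probably through viscosity. For an amount or a detection limit, I would digest them. To reorder candidates, though, they would have to differ between wells, and every well gets the same lysate. Greater displacement will still give a lower reading, and I have range to spare.

I'll simply spin at 20,000 × g for 20 minutes, mix and divide the supernatant, equilibrate with probe and competitors, and rank replicate means, lowest first.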